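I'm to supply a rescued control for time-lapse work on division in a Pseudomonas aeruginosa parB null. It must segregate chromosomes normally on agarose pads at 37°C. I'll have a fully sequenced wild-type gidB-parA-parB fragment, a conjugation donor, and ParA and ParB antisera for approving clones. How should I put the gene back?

The usual fear is a cloning error, but the fragment is sequenced.

I'm less comfortable approving clones by what they contain when I need them for what they do. An easy test can miss failure at a harder one. Stem cells frozen in gels can pass a next-day viability stain and later stop growing, probably because rapid cooling leaves delayed damage.

My blot could likewise approve a defective control, making the mutant's division faults seem unrelated to parB. In fact, a single-crossover integrant can show normal-looking ParA and ParB yet still shed anucleate cells and move poorly. That's known for just one allele, and unexplained, but plasmids can fail too.

So I'll restore the native locus. I'll use a sacB vector, select the second crossover, and check by PCR and sequencing that no vector, duplication or null allele remains. Approval will depend on counting at least 5,000 cells beside matched wild type, mutant and integrant.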